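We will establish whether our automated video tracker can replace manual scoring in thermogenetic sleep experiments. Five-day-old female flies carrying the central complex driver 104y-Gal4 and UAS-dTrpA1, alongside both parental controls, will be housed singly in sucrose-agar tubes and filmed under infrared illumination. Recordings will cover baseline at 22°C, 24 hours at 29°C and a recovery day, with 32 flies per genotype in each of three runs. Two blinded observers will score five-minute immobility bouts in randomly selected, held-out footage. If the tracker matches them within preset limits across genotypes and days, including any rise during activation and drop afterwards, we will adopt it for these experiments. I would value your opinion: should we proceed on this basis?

A fly moved to 29°C experiences both the opening of dTrpA1 channels and the warmth itself, which alters activity and the timing of sleep even in controls. Your two parental lines share that temperature change. More importantly for this question, the tracker and observers watch the same fly, so its response to heat cannot by itself create a disagreement between them.

A motionless fly with 104y neurons activated might be asleep, or it might be unable to move normally, since the driver also expresses outside the fan-shaped body. Separating those states would matter for a claim about sleep regulation. You are asking whether software can replace people in scoring five-minute immobility, however, and that comparison holds whatever causes the stillness. Arousal testing is therefore not needed for this decision.

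The more relevant risk is that tracking errors change with the treatment. Warm flies may linger at the food, groom or twitch without walking, and a long-stationary fly can fade into an adaptive background model. Temperature shifts can also fog the tubes or dry the agar. Any of these could make a tracker accurate at baseline and misleading during activation. Your design tests for this by requiring agreement across genotypes and days, including the rise and subsequent drop, on footage that was not used for tuning.

The observers and software could both miss movements too small for the camera to resolve, but that limitation already belongs to the manual method you want to replace. Infrared illumination allows night scoring with little visual disturbance, and any slight heating affects the behaviour both methods see.

I would proceed as planned. I am confident that meeting your preset limits would justify adopting the tracker for immobility-defined sleep in this setup, with little risk of a treatment-specific scoring error going unnoticed.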